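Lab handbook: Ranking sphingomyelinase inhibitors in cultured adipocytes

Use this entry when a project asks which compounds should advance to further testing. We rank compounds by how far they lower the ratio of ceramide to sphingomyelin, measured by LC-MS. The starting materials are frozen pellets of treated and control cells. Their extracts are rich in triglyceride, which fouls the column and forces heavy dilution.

When fat is removed with hexane, water in the methanol drives out ceramides of all chain lengths while sphingomyelin stays put. The usual 5% water costs over half the ceramide signal relative to anhydrous methanol, depressing uncorrected ratios and obscuring the strongest inhibitors.

1. Add deuterated ceramide and sphingomyelin standards before extraction, because each class needs its own correction. Standards cannot restore sensitivity.
2. Add 2 mL of hexane and 1 mL of methanol containing exactly 2% water to the dried extract. This removes most fat while sacrificing only about a quarter of the ceramide signal.
3. Vortex three times for 30 seconds each, then centrifuge for five minutes to separate the layers.
4. Dry the lower layer under nitrogen at 30°C. Reconstitute it with less dilution to gain signal.
5. Before ranking standard-corrected ratios, check pooled extract in triplicate at 0%, 2% and 5% water, since adipocytes may behave differently from leaner material. Analyze both layers, confirm that standards track native lipids, and choose the least water that clears enough triglyceride.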